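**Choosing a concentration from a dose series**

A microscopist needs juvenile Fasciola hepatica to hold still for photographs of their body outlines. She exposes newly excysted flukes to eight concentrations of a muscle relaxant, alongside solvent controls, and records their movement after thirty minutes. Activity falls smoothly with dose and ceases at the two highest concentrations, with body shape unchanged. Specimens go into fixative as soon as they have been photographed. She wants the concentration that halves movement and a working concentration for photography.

Movement data answer both questions directly. Extra testing is needed when stillness is used to claim death or estimate survival, because juvenile flukes may stay immobile yet viable for days at roughly a thousand times a motility IC50. Such claims require an independent test, such as live/dead staining. The microscopist needs only still specimens of normal shape, and fixes them straight afterwards. Nothing in her decision depends on survival, so the standard motility analysis is sufficient.

For each well, calculate relative motility as 100 × treated movement / mean solvent-control movement, using controls recorded at the same thirty-minute point. Plot these values against log concentration and fit a four-parameter logistic curve, treating wells as replicates. Report the concentration giving half of control movement as the thirty-minute motility IC50, with its confidence interval.

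For photography, choose the lowest tested concentration that stopped movement in every replicate, which here is the second highest in the series. The methods section can state that juveniles were immobilised at that concentration for thirty minutes, photographed and fixed.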